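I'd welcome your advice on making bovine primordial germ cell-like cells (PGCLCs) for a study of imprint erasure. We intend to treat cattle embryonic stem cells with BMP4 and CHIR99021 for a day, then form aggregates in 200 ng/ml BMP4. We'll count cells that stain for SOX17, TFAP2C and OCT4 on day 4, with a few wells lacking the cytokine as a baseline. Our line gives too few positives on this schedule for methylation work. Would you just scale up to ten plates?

Cells that have been preinduced with BMP4 and a WNT agonist do not always need more BMP4, and a second dose can even reduce the share that become PGCLCs. That is known from a rhinoceros line and isn't established for cattle, but it deserves one plate before you commit ten to a weak recipe.

First, promote your baseline wells to an experimental condition. They may be your most productive wells, so subtracting their signal could erase the answer. Judge antibody background with staining controls, and use undifferentiated cells as the biological negative for SOX17.

Next, take one preinduced batch and aggregate it at 0, 40 and 200 ng/ml BMP4 in otherwise identical medium. On day 4, measure the triple-positive fraction and multiply it by live cells per aggregate. Compare both figures, as your methylation assay needs cell numbers as well as enrichment.

Should all doses disappoint, work on preinduction and WNT inhibition. Otherwise, repeat the best condition and scale it up, even if it contains no aggregate BMP4 at all.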